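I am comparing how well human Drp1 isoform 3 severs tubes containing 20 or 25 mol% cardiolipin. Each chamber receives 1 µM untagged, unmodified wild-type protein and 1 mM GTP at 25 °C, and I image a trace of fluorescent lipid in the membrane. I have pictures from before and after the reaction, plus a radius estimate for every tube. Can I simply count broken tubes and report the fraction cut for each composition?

Yes, count them in the lipid channel and divide the number of tubes cut by the number present at the start. Use the same reaction time throughout, and estimate variation from independent preparations.

Extra validation becomes necessary when Drp1 itself carries a fluorophore. Alexa 488 maleimide can abolish its lipid-stimulated GTPase activity, GFP impairs it at either end, and unlabeled protein in a mixture can cover for those defects. Such probes must first be tested alone for binding and stimulation. Your protein is unmodified and your dye is in the membrane, so there is no protein probe to validate.

Do compare the two compositions within matching radius bins. Without adaptors, severing becomes less efficient above a radius of 200 nm and fails above 250 nm, so a batch of wider tubes could mimic a lipid effect. Your lower composition is also near the roughly 20 mol% cardiolipin that fission needs. Results differ among labs, so check those limits by plotting your own fraction cut against radius for each composition.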